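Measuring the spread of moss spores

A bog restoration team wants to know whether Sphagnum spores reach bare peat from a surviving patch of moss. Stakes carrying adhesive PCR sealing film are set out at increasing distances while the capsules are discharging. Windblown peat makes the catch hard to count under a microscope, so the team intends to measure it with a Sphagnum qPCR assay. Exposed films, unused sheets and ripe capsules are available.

The film should go through lysis together with its catch. Releasing the spores in acetone or ethanol and drying the liquid seems cleaner, but with fungal spores this can abolish amplification, whereas beating the film recovers about as much DNA as using no film at all.

Cut a 3 × 1 cm strip and bend it until only its edges meet, leaving the adhesive open to the beads. Place it in a PowerSoil Pro tube with 800 µL of lysis buffer. Give it two rounds at 4.5 m/s, each comprising three 45-second bursts separated by 15 seconds, and cool on ice after each round. Purify and elute in about 36 µL.

Recovery of moss spores cannot be assumed from that of fungi. Before using field material, dry a tenfold series of capsule spores onto clean film overnight, and extract it beside matching aliquots without film, unused film and reagent blanks. Film copies divided by no-film copies should be near one. Inspect the beaten strips too, and reject any adhesive that sheds clumps.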